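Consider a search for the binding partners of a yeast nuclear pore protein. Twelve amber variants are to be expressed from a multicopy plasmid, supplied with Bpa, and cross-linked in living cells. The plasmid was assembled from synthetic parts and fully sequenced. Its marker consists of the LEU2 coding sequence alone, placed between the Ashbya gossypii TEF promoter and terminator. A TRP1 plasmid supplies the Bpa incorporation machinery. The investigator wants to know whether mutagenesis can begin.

A hasty verdict would condemn this plasmid for using leucine selection and send the investigator off to make a needless deletion. The concern behind that verdict applies to DNA lying beside LEU2. Marker fragments taken from the yeast chromosome can bring along a leucine tRNA gene, which in pESC-LEU starts 463 nucleotides ahead of the start codon. Qualitative evidence from that vector indicates that the gene strongly lowers Bpa incorporation. Where it is present, it should be inactivated before mutagenesis, in pESC-LEU by removing the HpaI–SfoI segment.

Here, however, the marker contains only the coding sequence, and a foreign promoter occupies the upstream position. The tRNA gene was never included, so mutagenesis can begin on the existing backbone.

Introduce one amber codon per construct and retain the parent as a control. Try a few variants first, comparing full-length protein from cultures with 0.5 mM Bpa and with none. Include a known contact site, and interpret negative positions only after it gives a shifted band requiring both Bpa and 365 nm light.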